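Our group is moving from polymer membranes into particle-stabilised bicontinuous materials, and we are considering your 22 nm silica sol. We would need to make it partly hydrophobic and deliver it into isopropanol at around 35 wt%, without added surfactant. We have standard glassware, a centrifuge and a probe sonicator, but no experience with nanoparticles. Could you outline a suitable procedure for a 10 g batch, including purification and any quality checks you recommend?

I would graft a small amount of alkyl silane in acidified ethanol and water, neutralise, then exchange into isopropanol by centrifugation. Never let the particles dry, as they rarely redisperse. These are starting conditions for 10 g of silica.

- Weigh out the sol (about 29 g if it is 34 wt%) and dilute to 50 mL with deionised water. A deionised grade is best; otherwise, treat it first with acid-form cation exchange resin.
- Stir in 5 mL of acetic acid, then slowly add 100 mL of ethanol.
- Add 0.4 g of dodecyltriethoxysilane in 20 mL of ethanol dropwise, giving roughly 0.5 molecules per square nanometre. Stir overnight at 70 °C under a condenser in a fume hood.
- Cool, add water until the particles flocculate, and centrifuge at around 10,000 g for 20 minutes. If the supernatant stays bluish, spin harder or longer, or use dialysis.
- Wash twice with 1:1 ethanol and water, redisperse in water, and adjust to a measured pH of 7 to 8 with 0.1 M NaOH. Avoid overshooting, as silica dissolves above pH 10. Washing alone leaves the particles acidic and weakly charged even in isopropanol, which can give much coarser pores in structures made by solvent transfer.
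- Wash three times with isopropanol, redispersing fully each time. Add heptane if they won't sediment from isopropanol, and remove it afterwards by evaporating and topping up with isopropanol, always keeping the sample liquid.
- Disperse in about 15 g of isopropanol using short probe pulses on ice, with good ventilation. Measure solids by drying an aliquot at 120 °C, then adjust to 35 wt%. Full recovery gives about 28 g.

A good dispersion is translucent and pourable, with a DLS size of roughly 25 to 40 nm. Use TGA against untreated silica to compare batches, and Karl Fischer titration to check for water. Record the last aqueous pH for every batch too.

The best coverage depends on your liquids, so first try 1 g batches at half, one and one and a half times this loading, and shake each with your oil and water. Oil droplets in water call for more silane, and water droplets in oil for less; aim near the changeover. Then cast the best few at two or three pH values, since the best pH varies with coverage and liquids. For acrylate monomers, a methacrylate silane is a good alternative because it bonds into the cured polymer.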